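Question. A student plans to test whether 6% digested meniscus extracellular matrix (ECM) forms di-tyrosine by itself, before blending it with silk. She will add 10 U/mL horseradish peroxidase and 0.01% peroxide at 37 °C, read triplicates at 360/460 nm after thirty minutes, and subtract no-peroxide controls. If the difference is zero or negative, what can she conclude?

Model answer. The starting material is visible in the product's channel, and only the treated sample undergoes the reaction. Whenever a process erases background while generating signal, the two can cancel. Bacteria in dark wood hydrolysate, for example, can pale their medium as they multiply, so that growing cultures read flat against a sterile blank.

Here the disappearing background is ECM fluorescence. Peroxidase with peroxide lowers it for about ten minutes, possibly by oxidative damage, and higher peroxide doses lower it further. Her control escapes this loss, and a pre-peroxide baseline precedes it. She could therefore wrongly declare the ECM unreactive.

She should read ECM with both reagents at least every five minutes, locate the minimum of the averaged trace, and measure each well's gain from that time. The initial drop is reported separately. When she moves on to blends, she should plot each against silk's gain from baseline plus this re-zeroed ECM curve, allowing that the whole may differ from the sum.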